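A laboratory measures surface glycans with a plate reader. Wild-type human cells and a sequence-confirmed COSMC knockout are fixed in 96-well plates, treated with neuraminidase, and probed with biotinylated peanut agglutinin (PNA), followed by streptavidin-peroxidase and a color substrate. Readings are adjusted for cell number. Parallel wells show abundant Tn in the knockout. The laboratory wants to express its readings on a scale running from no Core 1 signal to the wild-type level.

The correct zero follows from what produces the color. Within the linear range, each reading is S = B + L, where L is binding to Core 1 and B is everything else, including reagent background and PNA bound to other glycans.

Using the COSMC knockout as zero assumes that its L is zero. However, Core 1 is made by C1GALT1, and COSMC is that enzyme's chaperone. A homolog once considered a pseudogene, COSMC2, appears to do the same job inefficiently. A complete COSMC knockout can therefore retain a small L, which blanking on those wells would erase by definition.

1. Obtain B from a C1GALT1 knockout of the same line, which lacks the enzyme itself. Include no-lectin and sugar-competition wells too, although neither can distinguish Core 1 from other carbohydrate ligands.
2. Give every genotype the same neuraminidase treatment, because sialic acid can conceal L. Abundant Tn confirms truncation without showing that it is complete.
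3. Develop matched wells long enough to compare the two knockouts. Conditions suited to wild type may hide their difference. If wild type then saturates, use flow cytometry to put all three on one scale.
4. Subtract B and divide, giving R = L(knockout) / L(wild type) = (COSMC knockout − B) / (wild type − B). Binding need not be proportional to glycan abundance, so R describes relative PNA binding only.
5. Examine individual cells, since a well averages them. Rare bright cells suggest a mixed population, while general dimness fits compensation or cross-reactivity.
6. Delete COSMC2 as well, with guides and genotyping primers that tell the homologs apart. If it supports the remainder, R should fall to about zero.

The backup is inferred from lectin staining and may not operate in every line. Until these controls are run, describe Core 1 in the COSMC knockout as strongly reduced. Measuring its actual amount requires mass spectrometry.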